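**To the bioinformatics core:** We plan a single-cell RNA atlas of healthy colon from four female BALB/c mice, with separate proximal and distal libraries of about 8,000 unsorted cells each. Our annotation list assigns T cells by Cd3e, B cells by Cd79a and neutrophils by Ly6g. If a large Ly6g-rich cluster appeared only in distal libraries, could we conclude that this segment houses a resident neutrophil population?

**Reply:** Your list names each cluster from a single gene, using conventions developed in other material. Such rules can capture cells that their authors never examined, whose properties are then credited to the expected type. NK1.1, for example, marks interferon-γ-biased γδ T cells in one mouse strain but is higher on a different subset in another. Nobody knows why, but it shows how an association can fail to transfer.

In your case the change is from blood and spleen to gut, and the other cells are known. Healthy distal absorptive colonocytes express Ly6G strongly, both transcript and protein, while proximal epithelium has little or none. They would produce exactly your supposed result, and you would be describing an absorptive cell's genes as a novel neutrophil programme.

So that conclusion wouldn't follow. Please define neutrophils by Csf3r and Cxcr2 in the absence of Epcam and Krt8, and expect very few in healthy tissue. Don't automatically discard cells with both Ly6g and Epcam as doublets, since you could erase real colonocytes from the atlas. Because dissociation under-recovers neutrophils, check any claim about their abundance in sections, counting cells positive for neutrophil elastase and negative for EpCAM.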